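A developer of rapid test strips would naturally expect more labelled antibody to give a stronger line. When the same antibody also captures the target, the line can fade instead, probably because the labelled copies occupy the sites needed for capture. Adding more of something useful can backfire when it draws on a fixed resource.

**Worked case**

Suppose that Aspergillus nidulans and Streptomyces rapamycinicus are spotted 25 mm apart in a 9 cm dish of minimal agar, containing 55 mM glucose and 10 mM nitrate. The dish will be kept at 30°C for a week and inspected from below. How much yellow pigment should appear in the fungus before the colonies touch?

Food throughout the dish increases one partner's demand with no assurance that the other's supply will keep pace, and each user's share then shrinks. The bacterial inducer corresponds to the scarce binding sites, and the extra hyphae to the surplus antibody. Expect barely visible colour, easily misread as a need for contact. Even this medium supports dense mycelium, which probably leaves each cell underdosed, although a direct effect of nutrients is not excluded.

Antibody can simply be dispensed more sparingly, but a fungus multiplies, so its food must be restricted. Make the bulk agar without added carbon or nitrogen. Fill one 15 mm well with Aspergillus minimal agar and an opposite well with M79 agar for the bacterium. Inoculate these plugs, and after about seven days look for yellow in the thin mycelium facing the bacterium.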